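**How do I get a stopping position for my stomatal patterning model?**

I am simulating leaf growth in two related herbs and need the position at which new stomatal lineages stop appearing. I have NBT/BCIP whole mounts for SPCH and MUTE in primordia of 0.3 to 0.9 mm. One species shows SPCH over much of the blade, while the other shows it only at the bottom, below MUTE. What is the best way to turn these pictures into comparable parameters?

**Best answer**

Remeasure the boundaries before fitting anything. NBT/BCIP can fail to reveal lone SPCH cells above the strong basal zone. Your second species could be expressing it among the MUTE cells, and your model would turn a detection limit into an early shutdown. Use tyramide-amplified fluorescence on both species.

1. Hybridize whole primordia with DIG probes, one gene per sample, plus sense controls. That suffices for regional parameters.
2. Following the stringency washes, quench native peroxidase with hydrogen peroxide and block.
3. Incubate with mouse anti-DIG, wash, add goat anti-mouse peroxidase conjugate, and wash again.
4. React with Alexa Fluor 488 tyramide. Start from the kit's conditions and titrate antibodies and timing to keep sense samples blank.
5. Soak for two days in 1% Calcofluor White in ClearSee, which is 10% xylitol, 15% sodium deoxycholate and 25% urea (w/v).
6. Mount in ClearSee and acquire confocal stacks with sequential channels all the way to the tip. Count cells with granular clusters inside their walls, confirming in orthogonal views that they are epidermal.
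7. Plot each cell's distance from the base divided by primordium length against primordium length divided by mature leaf length. Repeat without any nondividing petiole.

Use the upper limit of the SPCH positions at each stage as your proxy for the stopping position.

If the model also needs co-expressing cells, hybridize DIG-SPCH and FITC-MUTE together. Inactivate the first peroxidase after development, then use rabbit anti-FITC, goat anti-rabbit peroxidase and Alexa Fluor 594 tyramide. Omit the anti-rabbit conjugate from one control to check inactivation, and swap labels before believing a negative. Double positives can be rare, so examine at least a dozen primordia.

You cannot rescale the old pictures. The evidence for missed domains is qualitative and limited to one gene in one species, so compare both methods in your own plants.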